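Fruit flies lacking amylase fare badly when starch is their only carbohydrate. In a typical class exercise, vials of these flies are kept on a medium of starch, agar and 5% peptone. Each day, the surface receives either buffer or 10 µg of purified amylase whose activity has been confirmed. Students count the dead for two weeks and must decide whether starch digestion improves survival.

An enzyme can partly rescue animals merely by being edible, if poor digestion leaves them short of accessible protein. Such cases call for inactive enzyme and a mass-matched unrelated protein, with intermediate survival expected for both. Here the peptone already gives every fly abundant, predigested protein, and another 10 µg is nutritionally negligible. Compare amylase with buffer in the usual way, using a Cox model with standard errors clustered by vial. Report the hazard ratio and its confidence interval, and read lower mortality as a benefit of starch digestion.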